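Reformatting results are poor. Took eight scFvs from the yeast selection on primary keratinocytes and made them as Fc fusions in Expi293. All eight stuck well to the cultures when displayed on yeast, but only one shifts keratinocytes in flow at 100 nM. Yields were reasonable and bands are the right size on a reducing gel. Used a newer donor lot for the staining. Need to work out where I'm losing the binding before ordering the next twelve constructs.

My best bet is lost avidity. Yeast carry tens of thousands of scFvs, so even micromolar binders can hold them on a monolayer, while a bivalent Fc fusion at 100 nM washes off. However, you also changed the donor and went from attached to lifted cells, and both are quick to check.

Cell preparation is my second suspect, because trypsin can remove epitopes, and yeast may have bound deposited matrix that stays on the dish. Donor or differentiation differences come next, so match passage, confluence and calcium to the selection cultures. Misfolding or aggregation is less likely across seven constructs, but a reducing gel won't reveal it, so run a nonreducing gel and analytical SEC.

First, pan the eight yeast clones on the new donor, with the old lot if available, an irrelevant clone and a cell-free coated well. In parallel, titrate the fusions from 10 nM to about 2 µM on live attached cells and cells lifted with EDTA or Accutase. Also load each onto protein A beads and look for rosetting on the monolayer, which restores avidity. Use your working fusion as the positive control and an irrelevant Fc as the negative.

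If the yeast fail only on the new lot, it's the donor or culture state. If the fusions stain only attached cells, switch to imaging and check whether the signal is on cells or matrix. Binding only on beads or at high concentration means weak affinity. If yeast bind but beads don't, suspect the construct, and check that domain order and linker match the displayed version.

Hold the next twelve until you have that result. If affinity is the problem, rank candidates by panning at reduced display, using a mild DTT titration to strip some Aga2 fusion, and order those that still bind two donors. If none do, affinity mature the best two or three by error-prone PCR.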